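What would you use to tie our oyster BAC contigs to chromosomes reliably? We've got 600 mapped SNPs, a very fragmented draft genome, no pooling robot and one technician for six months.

I'd hybridise pooled overgo probes, designed from your mapped SNPs, to high-density BAC filters. One technician can pool probes by hand, and overgos tolerate oyster polymorphism better than PCR primers do. Order the filters from whoever holds the library.

Spend the first month on design. Align the SNP flanks and any BAC end sequences to the draft, since a scaffold carrying both gives you a provisional anchor for free. For the rest, choose a unique, preferably exonic 40-base target near each SNP, made from two 24-mers overlapping by eight bases. Label with Klenow and phosphorus-32, hybridise overnight at 60°C, and start with moderate washes, around 1.5× SSC with 0.1% SDS.

Arrange up to 216 probes in a 6 × 6 × 6 design, giving 18 pools of 36. Three sets cover all your markers in 54 hybridisations, or about three months at four to six a week. Pilot one pool first, and include a control overgo that lights up known spots to align the grid. Keep the last two months for scoring and PCR checks.

Accept a marker when it hits at least two overlapping clones, and call a contig firmly anchored when two nearby markers agree. Confirm single-marker anchors by PCR, and expect to orient only contigs whose markers are separated by recombination. A probe hitting two contigs may have found both haplotypes, so check before discarding it. Many small contigs will remain unplaced with 600 markers.

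If you can't use isotopes, buy in BAC DNA pools and screen by PCR with short exonic amplicons. If you have more money than labour, outsource sequencing of a minimum tiling path and place the SNPs by alignment, which also improves your draft. Save FISH for one or two BACs per linkage group, if the groups still need assigning to the ten chromosomes.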